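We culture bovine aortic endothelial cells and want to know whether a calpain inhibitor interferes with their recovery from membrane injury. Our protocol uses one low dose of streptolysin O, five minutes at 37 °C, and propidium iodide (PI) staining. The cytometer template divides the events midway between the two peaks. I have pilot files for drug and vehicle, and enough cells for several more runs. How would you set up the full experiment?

Change the gate, the recovery time and the dosing. A cell that reseals incompletely takes up only a little PI, so your template would probably score it as recovered. Gentle injury and a long recovery can further conceal slow repair.

1. Divide drug-treated and vehicle-treated cells across a toxin series, starting with 50, 100, 200 and 300 ng/ml and adjusting for your batch. Give each treatment its own no-toxin and calcium-free tubes.
2. Bind the toxin on ice for five minutes.
3. Warm to 37 °C with calcium for 90 seconds, then return to ice. Give a parallel set five minutes to help separate delayed repair from lasting failure.
4. Now add PI for five minutes. Adding it earlier would label cells that go on to reseal.
5. Put the gate at the upper edge of the no-toxin negative peak, using its 99th percentile after excluding already dead cells. Check whether the drug alone moves this baseline, and leave the gate unchanged across doses.
6. At every dose, calculate the percentage incompletely resealed as 100 × (P − P₀)/(100 − P₀). Here P is the percentage above the gate with toxin, and P₀ is the matching percentage without it.
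7. Overlay the histograms and record any rightward movement of the dim peak's median. Count intermediate cells separately from those as bright as the calcium-free peak.
8. Compare treatments where most vehicle cells still reseal but some are starting to fail.
9. Verify similar permeabilization without calcium, including at a nonsaturating dose. A drug that increases wounding can look like one that impairs repair.

This design rests on work in one pair of fibroblast lines, and findings elsewhere are mixed, so it may not carry over to endothelium. Test your conclusion by imaging dye entry in attached cells under the same conditions.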